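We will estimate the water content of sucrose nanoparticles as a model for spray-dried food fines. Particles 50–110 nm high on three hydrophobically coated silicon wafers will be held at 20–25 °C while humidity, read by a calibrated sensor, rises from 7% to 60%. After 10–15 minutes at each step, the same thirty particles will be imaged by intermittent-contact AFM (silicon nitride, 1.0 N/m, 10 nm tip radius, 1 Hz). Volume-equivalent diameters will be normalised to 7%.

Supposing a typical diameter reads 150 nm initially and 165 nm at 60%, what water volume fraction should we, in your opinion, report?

Report a water volume fraction of about 0.25 at 60% humidity. The diameter growth factor is 165/150 = 1.10, so the volume ratio is 1.33 and the fraction is 1 − 1/1.33. This assumes additive volumes and treats the particles at 7% as essentially dry.

Could repeated scanning have produced the change? It would have to add a third to the apparent volume. Wear removes material, modest deformation largely conserves volume, and intermittent contact with a soft cantilever keeps lateral forces low. The result also corresponds to roughly 17% water by mass, about what amorphous sucrose should hold at this humidity. The swelling can reasonably be read as water uptake.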